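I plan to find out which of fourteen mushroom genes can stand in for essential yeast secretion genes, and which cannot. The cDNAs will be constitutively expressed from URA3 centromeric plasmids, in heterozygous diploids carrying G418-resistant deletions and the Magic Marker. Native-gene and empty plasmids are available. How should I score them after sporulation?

You need trustworthy failures from candidates whose strength is unknown. Mass selection readily shows robust survival, but marginal survival can blend in with the few cells that slip through anyway.

Magic Marker plating alone could put working mushroom genes on your "cannot" list. It can miss around a third, and even native rescue, with background a probable contributor. The evidence is modest and varies by lab, so build in a check.

Plate first beside both controls, accepting clear, plasmid-dependent excesses. Dissect everything else, again with both controls, on nonselective medium. Begin with twenty tetrads, allow a week, and continue to about fifteen wild-type spores carrying plasmid. Count even tiny third survivors as rescue when they are G418-resistant, Ura-positive and 5-FOA-sensitive. Reserve "cannot" for constructs yielding none while the native gene rescues and empty vector does not.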